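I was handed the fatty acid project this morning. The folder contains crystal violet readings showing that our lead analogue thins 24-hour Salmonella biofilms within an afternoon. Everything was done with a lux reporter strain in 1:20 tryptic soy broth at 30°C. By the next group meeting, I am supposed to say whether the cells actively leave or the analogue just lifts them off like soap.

I need attached cells that I can switch off and on again. Sodium azide should do it, but a preservative dose would probably leave them working, and I would mistake their response for detergency. Established films can take around 6% (w/v) for two hours.

That number is thinly supported, so I'll first run 0.5–10% plus untreated wells, reading light every 15 minutes overnight. I want the mildest treatment that holds background through the assay. These quantities could kill me, so I'll weigh in the hood and rinse plates before any acid.

After pretreatment, I'll give analogue or vehicle, with azide either maintained or removed, and stain at two and four hours. A spare plate will tell me whether darkness holds. My readout is 100 × analogue / matched vehicle absorbance, both blanked.

The removal wells matter most. If azide alone spares biomass and blocks dispersal, and removal restores it, I can argue for active departure. Loss during confirmed darkness would fit the soap idea. If nothing disperses, I'll check viability and my stock.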